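An organism kept under artificial conditions will often fall to a challenge that it would survive in its proper setting. Take heartworm larvae. Those grown in culture wriggle convincingly, yet far less drug can paralyse them than larvae of equal age taken from a host. They are probably frail from poor development.

Or take wheat, chilled for weeks and then raised under glass. Lines that resist the fungal disease bunt in the field can fail indoors, probably because of that long cold spell. With worm and wheat alike, the convenient test measures a weakness that the test itself helped create.

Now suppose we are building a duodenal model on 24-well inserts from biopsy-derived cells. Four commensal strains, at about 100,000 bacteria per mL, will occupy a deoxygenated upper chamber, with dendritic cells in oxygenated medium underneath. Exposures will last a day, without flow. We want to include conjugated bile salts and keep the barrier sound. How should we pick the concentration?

Whichever method we pick, we must decide how much of the final environment to include. A sterile monolayer is convenient, like the cultured larva or the indoor seedling, and can be just as misleading. Under hypoxia it can die at the ordinary fasted bile level, about 4 mM, driving our choice too low.

Unlike the parasitologist and the breeder, we need neither an animal nor a field, because the missing protection comes with one of our own ingredients. Commensals alone can overgrow and break the barrier, yet commensals plus bile can leave it intact. We don't know the mechanism, and the evidence comes from a single donor and consortium.

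Therefore, titrate in the finished model. Run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without bacteria. Use live/dead staining and Lucifer Yellow permeability, since dead sheets can look whole. Compare combined wells with hypoxic wells lacking both additions, and select the passing dose nearest 4 mM. Give the bile-only and bacteria-only wells no veto.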